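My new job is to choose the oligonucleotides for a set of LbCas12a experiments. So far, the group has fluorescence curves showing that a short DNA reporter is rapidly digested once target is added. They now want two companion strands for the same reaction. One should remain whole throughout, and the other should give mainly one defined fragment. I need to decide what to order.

I should order locked nucleic acid (LNA) at every position for the surviving strand, and partial LNA for the defined cut. Full phosphorothioate or 2′-O-methyl modification is tempting, but activated LbCas12a cleaves both, so my supposed blank would brighten.

Since the evidence is narrow and other groups' experience is mixed, I will check survival myself. I will use 200 nM reporter, 50 nM each of enzyme and guide, and 20 nM target at 37 °C, reading beyond our normal endpoint. The fraction cut is (F − F0)/(Fmax − F0), where F includes target, F0 omits it, and Fmax is fully digested DNA matched in concentration and labels. I want zero within noise beside a strongly rising DNA control, followed by a denaturing gel time course free of fragments.

For the second strand, three LNAs in 12 nucleotides can favor one site. Moving one LNA can shift the product by a nucleotide, so I will screen several placements against an LNA-containing ladder. I will sample repeatedly because the first fragment may be trimmed further.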